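"No signal in the mitochondria, so the sensor must be broken." That would misjudge one fluorescent NADPH sensor, which senses perfectly well when purified. With a long linker joining its parts it fails to build up in the organelle, and with a shorter one it succeeds. The reason is unknown.

The gene editor MAD7 also invites hasty dismissal. In one yeast it performs badly with a nuclear import tag that suits Cas9, and usually much better with a particular native tag, possibly through improved delivery. A delivery method proven once needn't work for every cargo or cell.

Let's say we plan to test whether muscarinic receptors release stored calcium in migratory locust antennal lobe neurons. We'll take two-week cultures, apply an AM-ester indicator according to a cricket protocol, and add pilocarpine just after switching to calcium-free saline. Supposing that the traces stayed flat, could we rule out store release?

Again we're trusting borrowed delivery, and a tool absent from its post is silent whatever happens there. For sensor and editor, the post is an organelle. For our indicator it's the cytosol, and cultured locust neurons soon empty that of several common AM dyes, by sequestration and extrusion. We might deny a pathway that exists.

As with the sensor, changing the cargo helps. Choose Cal-520 AM, which these neurons load well, and give it 90 minutes at 8 µM and 30 °C. After pilocarpine, restore external calcium and add the ionophore calcimycin at 5 µM. Interpret a flat trace only in cells that then brighten strongly.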